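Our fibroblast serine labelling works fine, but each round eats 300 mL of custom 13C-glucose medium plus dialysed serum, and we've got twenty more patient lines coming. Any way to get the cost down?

I'd shrink the cultures first, since volume drives both the tracer and serum bills. Expand cells in ordinary medium and use labelled medium only for the measurement. A 12-well plate needs about 0.75 to 1 mL per well, against 10 mL for a 10 cm dish. Triplicates of twenty lines then take about 60 mL per condition and time point, plus controls. To see whether you can afford the lost signal, dilute an existing extract by the expected drop in cell number and check the smallest serine isotopologue you need. Resuspending in less solvent recovers some sensitivity, and six-well plates at 1.5 to 2 mL are the fallback.

Next, look at the glucose concentration. At 25 mM, 300 mL contains about 1.4 g of tracer, whereas 5.5 mM needs about 0.3 g. Adapt the cells to the lower level beforehand and check that at least half remains at harvest. If it doesn't, or the labelling runs for days, use 10 mM.

If you're buying the medium ready-made, prepare it yourself from a glucose-free base with matching amino acids and a sterile-filtered tracer stock. Get a bulk quote for the whole study's tracer and one lot of dialysed serum, which also limits batch differences. Keep the serum dialysed, because ordinary serum brings unlabelled glucose and serine. Dialysing your own with a 3.5 to 10 kDa membrane only repays the labour at large volumes. Do any adaptation and rinsing in unlabelled or glucose-free medium, aspirating thoroughly.

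Mixing labelled and unlabelled glucose equally halves the tracer cost again, but also halves serine M+3, so I'd only do that if your enrichment is comfortably high.

Before committing the patient lines, run the old and new formats side by side on a control and a line with a known difference. Keep confluence and medium volume per cell similar, since both affect serine labelling, and include that same control in every later batch.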